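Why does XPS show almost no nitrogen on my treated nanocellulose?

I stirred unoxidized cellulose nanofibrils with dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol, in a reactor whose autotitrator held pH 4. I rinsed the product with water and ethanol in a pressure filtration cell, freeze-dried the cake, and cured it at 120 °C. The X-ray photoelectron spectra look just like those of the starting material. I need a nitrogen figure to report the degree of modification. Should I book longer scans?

Spectra like these arise when the silane leaves with the filtrate. The customary pH 4 stabilizes silanols and relies on the oven to fix them, but you rinse first, probably while little has condensed. Longer scans cannot find what has washed away, and even a large excess of reagent is unlikely to help. The change that matters is to react near pH 8 for a day, which probably lets the silane condense before filtration.

For each gram of dry cellulose, proceed as follows.

1. Stir 33 g of 3 wt% suspension with 133 mL methanol for 30 minutes.
2. In another vessel, add 83 mL of 42 wt% methanolic silane to 333 mL water. Bring it to pH 8 with dilute sodium hydroxide and stir for two hours at room temperature.
3. Combine them in the reactor, confirm pH 8, and stir for 24 hours without heating.
4. Collect the solids by centrifuging or filtering, wash thoroughly with water, and freeze-dry.
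5. Cure at 110–150 °C for one to three hours. The optimum is unknown, so begin at the gentle end.

This supplies about 60 mmol of silane per gram. Smaller doses are untested, so run them beside the full amount before economizing.

Before returning to XPS, wash a portion with ethanol and compare it with untreated fibrils. Its zeta potential should be positive while theirs is negative, and infrared bands should appear near 2850 and 1467 cm⁻¹. Neither these checks nor a nitrogen peak will distinguish covalent grafting from deposited polysiloxane, so report the result as retained silane.

Finally, examine redispersed material by electron microscopy. Expect imperfect redispersion and some particles around 10 µm, presumably self-condensed silane. Support for this pH choice is limited to one silane and one fibril type, so confirm retention on a small batch first.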